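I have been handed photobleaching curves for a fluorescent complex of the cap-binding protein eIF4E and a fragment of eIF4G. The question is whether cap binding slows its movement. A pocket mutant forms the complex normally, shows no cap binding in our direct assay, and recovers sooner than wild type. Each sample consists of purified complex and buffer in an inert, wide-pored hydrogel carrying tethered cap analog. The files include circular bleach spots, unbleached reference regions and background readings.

The usual approach is to credit the faster recovery to lost cap binding, and its flaw is that a mutation can also break a contact with a slow cellular partner. I remember that influenza PB2 F363A assembles into trimers yet loses RNA polymerase II association, which makes its speed misleading. In cells, I would therefore compare endogenous partners per recovered complex before interpreting anything.

These samples, however, contain only purified complex, buffer and an inert gel bearing caps. There is no cellular partner to lose. Assembly is intact, and the binding defect has been measured in this very construct, so the ordinary comparison is appropriate.

I will calculate (spot − background)/(reference − background) for every frame and divide by the prebleach mean. From each curve I will read the half-recovery time, t½, and estimate the apparent diffusion coefficient as 0.22w²/t½, where w is the spot radius. Then I will summarize the difference across replicate gels and report that cap binding slows the complex in this material.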